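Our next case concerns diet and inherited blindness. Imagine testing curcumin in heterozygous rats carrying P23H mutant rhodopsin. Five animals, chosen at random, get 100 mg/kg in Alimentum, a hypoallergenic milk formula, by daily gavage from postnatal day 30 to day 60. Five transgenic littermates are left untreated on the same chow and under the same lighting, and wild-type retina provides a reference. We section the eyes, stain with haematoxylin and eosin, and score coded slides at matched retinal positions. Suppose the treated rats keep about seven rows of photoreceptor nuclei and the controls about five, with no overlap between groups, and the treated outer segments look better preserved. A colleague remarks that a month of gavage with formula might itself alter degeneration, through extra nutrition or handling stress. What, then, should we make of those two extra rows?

Let's write down everything the treated rats get besides curcumin: formula, a tube and a brief daily spell in someone's hands. The controls get none of these, so our colleague has identified a real difference. Could it preserve 40% more photoreceptor rows?

The formula supplies calories, vitamin A, vitamin E and DHA, several of which matter to photoreceptors. But a typical gavage of roughly 1 mL holds about 0.7 kcal, against roughly 50 kcal of daily chow. Its vitamins are a small addition to an already complete diet, and its DHA amounts to a fraction of a milligram. We would need a pronounced deficiency or a pharmacological dose to expect rescue, and we have neither. The fat probably helps curcumin absorption, which is part of delivering the drug.

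Then we have handling. Stress hormones can influence photoreceptor survival, but brief gavage is a mild stress to which rats partly habituate, and it is an unlikely way to save two rows from a continuing rhodopsin defect. Any extra light while they are out of the cage would tend to hasten P23H degeneration, working against the result. Sectioning and staining are shared, and matched positions deal with the regional variation in retinal thickness.

We should therefore read the two rows as real structural protection, most likely from curcumin, supported by complete separation of randomised littermates and better outer segments. Strictly, we tested curcumin in formula by gavage, and a formula-only group would settle the attribution, but we'd expect that group to keep about five rows. Whether vision is better or the benefit lasts beyond day 60 needs separate measurement.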